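A plant biochemist would naturally assume that the fairest way to compare wall-digesting pectate lyases is to inject them all into leaves in the same buffer. But some work best near pH 4 and others near pH 9. The softening then partly measures how well each candidate happens to match the chosen conditions.

Exercise.

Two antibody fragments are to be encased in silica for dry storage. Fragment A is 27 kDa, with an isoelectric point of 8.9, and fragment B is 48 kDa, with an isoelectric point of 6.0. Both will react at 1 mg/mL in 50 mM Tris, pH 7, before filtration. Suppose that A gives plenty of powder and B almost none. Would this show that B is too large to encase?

Solution. Like the lyases, the fragments differ in their chemistry but share a buffer, so the better matched one has an advantage. Powder yield corresponds to leaf softening. Tris at pH 7 suits basic proteins such as A, whereas acidic or near-neutral ones can yield nothing filterable, probably because they attract anionic silica weakly. Size could be blamed wrongly.

Unlike a lyase, B has no activity profile that would identify the right buffer. The empirical starting point is 50 mM glycine at pH 7.4, which can give almost complete capture, although few proteins have been tested. Repeat with 1 mL in glycine beside Tris, checking the pH. After an hour, spin at 14,500 × g and wash. Do not score by visible solid, since additives such as magnesium can increase it while most protein stays behind. Calculate capture as 1 − (protein in supernatant and wash)/(input), and scale up in glycine if it is high.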